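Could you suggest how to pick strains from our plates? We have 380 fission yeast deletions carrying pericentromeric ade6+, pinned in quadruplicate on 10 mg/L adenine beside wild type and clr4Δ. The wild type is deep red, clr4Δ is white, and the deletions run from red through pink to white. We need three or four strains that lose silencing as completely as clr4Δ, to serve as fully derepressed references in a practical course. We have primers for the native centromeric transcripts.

Colour becomes a poor guide when a screen has to recover partial defects. The pink class tends to be long and thin in known silencing genes, perhaps because many deletions affect pigment for other reasons. In that situation, growth without adenine gives a better shortlist.

You want only complete loss of silencing, however, so you will never draw on the pink class. Colour finds strong defects about as well as growth does, and your existing plates are enough to choose from.

1. Compare each strain with the controls on its own plate, and mark those whose four colonies are all as white as clr4Δ.
2. Pick a few more than you need, if available, and restreak them on low adenine to see that they stay white.
3. Confirm each deletion by PCR, since library strains are not always what their labels say.
4. Measure native centromeric transcripts by RT-qPCR alongside both controls, because a white colony reports only on ade6+.

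Use the three or four strains whose transcript levels come closest to those of clr4Δ.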